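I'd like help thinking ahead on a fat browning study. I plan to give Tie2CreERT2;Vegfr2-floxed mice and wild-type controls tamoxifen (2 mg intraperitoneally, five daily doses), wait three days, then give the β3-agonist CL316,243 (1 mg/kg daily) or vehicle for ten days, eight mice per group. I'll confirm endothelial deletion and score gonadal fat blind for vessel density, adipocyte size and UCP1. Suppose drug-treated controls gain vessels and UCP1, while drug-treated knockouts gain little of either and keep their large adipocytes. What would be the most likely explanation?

CL316,243 browning was established in animals with normal adipocytes and an intact circulation. It relies on the drug reaching the fat and on adipocytes responding through β3-adrenoceptors. Persistently large adipocytes could mean that knockouts simply receive a weaker stimulus, so both assumptions deserve examination.

The deletion is endothelial and induced in adulthood, leaving the adipocytes genetically intact and normally developed. An indirect fall in receptor signalling is possible, but it would need to be profound to nearly abolish the response to 1 mg/kg daily, a strongly stimulating dose. There is no particular reason to expect that. Likewise, some capillary loss would hardly exclude a small molecule from the depot for ten days. Cell size reflects the balance of lipid release, removal, oxidation and re-storage, so large cells are compatible with normal receptor activation in poorly remodelled tissue.

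Inducible deletion also assumes that the induction itself is neutral. Tamoxifen persists beyond three days and can alter fat, but both genotypes receive it and the controls still brown. Cre activation can impair endothelial growth, though a near-complete block in adult fat is much more readily explained by losing the principal angiogenic receptor.

Finally, the deletion affects vessels throughout the body, including VEGF-dependent thyroid capillaries. Endocrine changes could contribute, but would have to become severe within about two weeks to dominate. They limit claims of depot specificity more than they challenge an endothelial requirement.

The most likely explanation is that endothelial VEGFR2 is required for the vascular expansion and much of the browning induced by β3 stimulation. Stimulated adipocytes produce VEGF, and the responding endothelium supports beige cell recruitment through perfusion, paracrine signals or both, which this design cannot separate. Acute glycerol release or hormone-sensitive lipase phosphorylation after CL316,243 would check the initial stimulus, and should be largely preserved.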